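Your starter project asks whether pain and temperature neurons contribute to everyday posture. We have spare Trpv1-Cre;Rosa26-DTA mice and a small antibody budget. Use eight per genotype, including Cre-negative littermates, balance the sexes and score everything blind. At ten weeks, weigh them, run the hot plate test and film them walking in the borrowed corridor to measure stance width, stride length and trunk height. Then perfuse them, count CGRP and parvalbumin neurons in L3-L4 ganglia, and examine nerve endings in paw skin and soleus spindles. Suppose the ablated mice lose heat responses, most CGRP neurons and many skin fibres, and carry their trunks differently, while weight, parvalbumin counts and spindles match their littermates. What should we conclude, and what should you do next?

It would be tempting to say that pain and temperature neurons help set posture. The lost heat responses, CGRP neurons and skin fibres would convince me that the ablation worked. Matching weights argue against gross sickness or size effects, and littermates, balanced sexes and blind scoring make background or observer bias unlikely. Did I check proprioceptors in the part of the body that changed? The trunk moved differently, yet soleus is a leg muscle and L3-L4 ganglia mostly serve the leg. Since DTA kills cells that expressed Cre even briefly, a group serving the back could disappear while barely moving my counts.

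That gap justifies a look, but logic cannot say which cells the driver reaches. There is experimental evidence, though not much yet, that the embryonic Trpv1 lineage includes some back-muscle proprioceptors. How many die in this cross, and whether that alters posture, remains open.

I would conclude only that ablating the lineage changes trunk carriage. From the same perfused mice I will take T6-T9 ganglia for parvalbumin counts, and erector spinae for absolute counts of innervated spindles in matched regions, scored blind against littermates. A deficit would mean I cannot credit the posture to lost pain and temperature sensation alone. Normal counts would strengthen that reading without proving it.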